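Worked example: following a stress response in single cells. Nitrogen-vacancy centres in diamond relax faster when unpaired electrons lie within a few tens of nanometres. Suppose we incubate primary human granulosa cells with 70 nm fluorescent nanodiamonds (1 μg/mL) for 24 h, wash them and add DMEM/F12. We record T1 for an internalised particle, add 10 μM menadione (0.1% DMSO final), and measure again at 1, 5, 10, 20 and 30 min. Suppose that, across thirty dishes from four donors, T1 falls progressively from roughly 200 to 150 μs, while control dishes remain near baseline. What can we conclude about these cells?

I start by converting the times to rates: 200 to 150 μs means a rise from 5,000 to about 6,700 per second. Each particle is its own reference, so fixed differences in size and surface should cancel. What might not cancel is anything that arrives with the treatment or accumulates during measurement.

Could menadione or DMSO act directly on the diamond? Neither has unpaired electrons, so they would have to alter its surface or charge state enough to raise the rate by a third. That seems unlikely with 10 μM quinone and 0.1% solvent around a protein-coated, internalised particle. DMSO also equilibrates quickly, which fits poorly with a progressive fall. Menadione can become a paramagnetic semiquinone, but that reduction is chiefly the work of cellular enzymes and belongs to the response being measured. A cell-free addition would check for a direct effect, though I expect little.

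I also wonder about repeated illumination or stress from the medium change. Either would have to shorten T1 by about 50 μs within half an hour, yet control dishes, assuming they follow the same schedule, stay near baseline. If they received DMSO, they exclude the solvent too.

I conclude that these granulosa cells respond to menadione with a progressive rise in radical load near the internalised diamonds over 30 minutes, as expected from redox cycling that generates semiquinone and superoxide. The signal is local and sums over paramagnetic species, so it does not identify the radical or its source organelle, or mean that whole-cell radical concentration rose by a third.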